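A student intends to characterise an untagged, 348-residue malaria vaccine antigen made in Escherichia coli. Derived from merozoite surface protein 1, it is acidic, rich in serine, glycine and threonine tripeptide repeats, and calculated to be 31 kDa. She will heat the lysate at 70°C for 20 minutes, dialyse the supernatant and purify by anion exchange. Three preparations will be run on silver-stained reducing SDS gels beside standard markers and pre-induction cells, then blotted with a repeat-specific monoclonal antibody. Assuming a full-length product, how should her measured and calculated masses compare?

Let's start with the calculated mass. Dividing 31 kDa by 348 residues gives about 89 Da per residue, well below the usual 110, which makes sense for a protein full of glycine and serine. The calculation is reasonable, but a gel measures mobility. We can convert that to mass only if our protein binds SDS and moves through the gel as the markers do.

Here we have good reason to expect otherwise. Typical proteins bind about 1.4 g of SDS per gram, largely through hydrophobic contacts. Our polar repeats offer few such contacts, and the acidic residues repel the detergent. The chain should therefore carry less SDS and migrate slowly. It is also long for its mass, since an ordinary protein of 348 residues would weigh about 38 kDa. Both effects push the apparent mass upwards, plausibly by tens of percent or even twofold.

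Could we mistake that band for a dimer or a host contaminant? We could if we relied on position alone, but a dimer of such a hydrophilic chain is unlikely to survive reducing SDS treatment. A band that is absent before induction, survives the heat step and binds the monoclonal is very likely our antigen. The antibody cannot prove that it is full length, however, because fragments can also contain the repeats.

We should therefore expect the gel mass to be well above the calculated 31 kDa, at a rough estimate 45 to 60 kDa, with the same shift in all three preparations and on the blot. She should report this as an apparent mass and keep the fractions containing that band. A reactive band near 31 kDa could actually be a fragment. Intact mass spectrometry should confirm the true mass of about 31 kDa, allowing for loss of the initial methionine.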